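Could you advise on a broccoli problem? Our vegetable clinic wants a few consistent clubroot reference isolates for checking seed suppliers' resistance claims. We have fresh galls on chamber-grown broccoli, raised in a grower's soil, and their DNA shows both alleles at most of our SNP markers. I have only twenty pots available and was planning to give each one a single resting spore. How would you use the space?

Spores packed inside one host cell usually yield a nearly pure isolate, even from a mixed gall. Numbering thousands, they also infect far more dependably than one spore, which would leave most of your pots healthy.

Loosen the tissue with cellulase and pectolyase, select individual unbroken cells, and wash off stray spores. Break each cell open with beads and give its entire contents to one pot. This is established only in canola, so pilot it in broccoli. Screen with your markers, then confirm by sequencing that mixed SNP calls are about 1% or less.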